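Can an empty package do the work of its contents? Tiny lipid-protein disks are used to carry a signalling protein to cultured mouse blood progenitors. For unknown reasons, the disks increase cell numbers even when empty, so comparing loaded disks with buffer exaggerates the protein's effect. Any means of delivery may contribute to the outcome being measured.

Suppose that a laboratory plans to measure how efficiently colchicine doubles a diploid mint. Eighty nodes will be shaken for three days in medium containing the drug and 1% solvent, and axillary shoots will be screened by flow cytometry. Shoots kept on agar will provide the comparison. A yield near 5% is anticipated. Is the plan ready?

The groups differ in delivery as well as drug. Colchicine is the cargo, the agitated solvent bath is the disk, and the agar shoots are the buffer. Any doubling caused by the bath would inflate colchicine's efficiency.

In one shrub species, shaking with solvent alone can produce tetraploids and mixoploids (shoots of mixed ploidy), even from diploid axillary buds. In mint this is only a suspicion, but the plan should test it. Add eighty drug-free nodes with identical solvent, shaking and subculturing. Score their survival and the ploidy of one shoot per survivor, and report colchicine's effect as treated yield minus control yield, with a confidence interval.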